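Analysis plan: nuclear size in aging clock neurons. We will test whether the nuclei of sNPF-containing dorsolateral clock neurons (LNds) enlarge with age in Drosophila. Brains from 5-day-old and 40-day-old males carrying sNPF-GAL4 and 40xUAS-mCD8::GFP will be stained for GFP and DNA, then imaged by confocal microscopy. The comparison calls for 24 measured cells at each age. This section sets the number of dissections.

A GAL4 driver can reproduce only part of its gene's expression, and sNPF-GAL4 rarely labels clock neurons detectably, even with this reporter and antibody staining. Peptide maps give two LNds and four small ventrolateral neurons per hemisphere. We instead expect under 0.5 of each in males and about zero in females. These expectations rest on few animals from one line, so a pilot at each age will set the final numbers.

We will fix pilot brains around ZT20, eight hours after lights-off, identify clock cells by Timeless and PDF staining, and then score GFP within them. Mushroom body GFP will confirm that the cross and staining worked.

Each age will require k/(2rf) brains, where k is 24, r is positive LNds per hemisphere, and f is the countable fraction of hemispheres. Provisionally assuming r = 0.2 and f = 0.75 gives 80 brains, whereas the peptide map would suggest eight.

If r is near zero, we will pilot another driver. We will report animals, hemispheres, identified cells and positive cells.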